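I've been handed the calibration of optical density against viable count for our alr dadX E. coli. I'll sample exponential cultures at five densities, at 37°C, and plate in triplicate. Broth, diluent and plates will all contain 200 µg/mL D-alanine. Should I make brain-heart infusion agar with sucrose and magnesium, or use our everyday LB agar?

Counting a cell-wall auxotroph by its colonies gives me pause. If a signal needs something beyond the property I want, anything lacking that extra goes uncounted. That happens in escape assays with this strain: unsupplemented LB finds roughly tenfold fewer escapees than osmoprotective agar, probably because cells scraping by on their own D-alanine have weak walls and burst.

But that requires a shortage of wall precursor. My cells have ample D-alanine from flask to plate, so they can build normal walls. I'm counting the ordinary, fully fed population, and sucrose has no wall defect to make up for.

LB it is. I'll add the D-alanine once the agar has cooled, make tenfold dilutions, spread 100 µL per plate and incubate overnight. Then I'll count plates with 30 to 300 colonies and plot viable cells per millilitre against optical density.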